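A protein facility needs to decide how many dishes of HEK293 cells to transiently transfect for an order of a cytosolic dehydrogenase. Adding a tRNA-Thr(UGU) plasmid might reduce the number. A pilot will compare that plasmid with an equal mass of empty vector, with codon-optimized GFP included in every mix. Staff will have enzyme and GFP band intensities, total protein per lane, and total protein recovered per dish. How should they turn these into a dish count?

The dish count depends on the enzyme's fold change, so begin with what produces a band. Within the detector's linear range, intensity is proportional to lysate loaded, L, plasmid delivery, D, and output per delivered plasmid. Call that output e for the enzyme and g for GFP. Omitting constants:

Enzyme band = L × D × e

GFP band = L × D × g

Their ratio is e/g, which is attractive because loading and delivery cancel. Now let the tRNA multiply e by a and g by b. The ratio changes by a/b, and this equals the desired a only when b is 1.

Here b exceeds 1. Extra tRNA-Thr(UGU) raises codon-optimized GFP in transiently transfected HEK293 cells, even though the matching codon, ACA, is almost missing from that gene. The ratio would understate the enzyme's fold change by the factor b, and the facility would budget b times too many dishes. If a equaled b, it would reject a useful supplement altogether.

Dividing by L alone leaves D × e, which contains no GFP term. That leads to the procedure.

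1. Divide each enzyme band by total protein in its lane.
2. Divide the tRNA value by the empty-vector value. This estimates a, multiplied by any chance difference in delivery.
3. Average over independent transfections, since D has not canceled.
4. Process GFP identically and report its change as a second result.
5. Convert to yield per dish. Total protein is a serviceable reference but could itself shift with the tRNA, so use the measured recoveries: Y = enzyme fold change × (protein per dish with tRNA / protein per dish with empty vector).
6. If the order needs N dishes under the empty-vector condition, it needs N/Y with the tRNA.

Round N/Y up and use that count to cost the supplemented run.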